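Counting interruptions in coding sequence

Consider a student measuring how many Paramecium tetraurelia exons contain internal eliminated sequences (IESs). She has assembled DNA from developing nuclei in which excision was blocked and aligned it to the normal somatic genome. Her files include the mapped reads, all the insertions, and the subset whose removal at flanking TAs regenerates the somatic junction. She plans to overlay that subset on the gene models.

That subset can omit exons interrupted twice in quick succession. Aligners fuse IESs separated by one or a few retained nucleotides, and the fused candidate fails because deleting it also deletes coding bases. She should first fit two deletions to each failed candidate and each junction supported by reads alone. Two close somatic TAs and the bases between them must recur within the germline segment, dividing it into TA-bounded elements of about 26 bp or more. Excising both must rebuild the exon perfectly. Such fits lack formal validation and need support from junction-spanning reads.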